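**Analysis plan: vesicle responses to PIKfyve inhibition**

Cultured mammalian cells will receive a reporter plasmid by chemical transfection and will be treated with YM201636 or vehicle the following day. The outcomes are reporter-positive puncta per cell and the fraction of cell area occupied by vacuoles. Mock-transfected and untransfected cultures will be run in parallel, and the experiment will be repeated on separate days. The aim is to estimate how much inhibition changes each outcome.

**Eligibility.** A dish will enter the analysis only if it received at least three washes with warm, drug-free complete medium immediately before treatment. Each wash will use about 2 mL per 35 mm dish, with gentle rocking and no drying. This applies to all arms, and treatments will be prepared in reagent-free medium. A single exchange is insufficient because residual transfection reagent can precipitate YM201636, reducing the apparent effect and increasing its variability.

**Delivery checks.** Particles will be scored against transfected vehicle dishes after dosing and before imaging. Vacuolation will be compared between mock-transfected and untransfected cultures sharing one drug preparation. The mere presence of vacuoles will not count as proof of full exposure. New precipitate or a reduced mock response will trigger a repeat with additional washes at the same dose.

**Estimation.** Outcomes will be averaged per dish. Drug-minus-vehicle differences will be calculated within each day and summarised across days with confidence intervals.

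**Limitations.** The wash requirement rests on an unquantified bench observation, so no numerical adjustment for lost drug will be attempted.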